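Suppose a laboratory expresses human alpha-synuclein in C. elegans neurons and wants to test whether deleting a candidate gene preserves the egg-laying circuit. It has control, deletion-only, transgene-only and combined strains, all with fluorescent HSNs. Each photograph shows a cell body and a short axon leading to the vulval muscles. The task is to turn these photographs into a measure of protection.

The usual approach measures somas, but a deletion can change their appearance without impairing function, as ptl-1 deletion does. Egg laying requires the proximal axon, so calculate the fraction that are abnormally kinked or hooked. Internal larvae may bend axons, so sterilize first. Guidance errors arise during development, so compare L4 with adult day 3. Blebbing, beading and loss are inconsistent, so count them separately, confirming loss without fluorescence. This reasoning comes from APOE4 worms, so trust neither score here until it tracks egg-laying failure in fertile siblings.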